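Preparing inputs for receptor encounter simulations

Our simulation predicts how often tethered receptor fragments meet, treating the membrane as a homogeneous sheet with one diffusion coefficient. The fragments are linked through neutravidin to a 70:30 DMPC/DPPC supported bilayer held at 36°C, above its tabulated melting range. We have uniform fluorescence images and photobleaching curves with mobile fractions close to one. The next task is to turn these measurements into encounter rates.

Test the assumption of homogeneity before computing rates. Neutravidin attachment may create gel nanodomains this near the melting range, whatever the bare-lipid tables say. Receptors would detour around them and still refill a bleached spot, so your coefficient could misrepresent motion over the short distances where molecules meet.

1. Collect paired atomic force images at 36°C, one of bare lipid and one about an hour after loading protein as usual. Use fields around 3 µm across. Give this priority, since bare lipid alone cannot reveal domains caused by coupling.

2. Measure a coated, fully fluid DMPC standard under identical conditions, because slowing by a sixth or so is easily overlooked without one. For both surfaces, calculate D = 0.224w²/t, where w is the radius of a short, uniform circular bleach and t is the half-time.

3. Check that new features vanish reversibly on warming and are absent from the standard, since topography alone cannot prove gel.

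4. If domains or reproducible slowing emerge, remeasure on a DMPC-rich mixture well within the diffusion plateau. Label rates from the original surface as provisional.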